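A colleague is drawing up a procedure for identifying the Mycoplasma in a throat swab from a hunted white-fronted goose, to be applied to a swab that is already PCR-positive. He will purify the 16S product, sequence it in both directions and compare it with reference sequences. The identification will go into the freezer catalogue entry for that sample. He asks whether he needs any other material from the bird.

Throat swabs from healthy, hunted white-fronted geese miss nearly all the carriers that cloacal swabs pick up. That matters when someone estimates carriage or calls a bird clear on a negative result. Here the swab is already positive, and the only question is what it contains. Nothing is being inferred from negatives, and a cloacal swab could hold a different Mycoplasma altogether. He should go ahead with the throat product, check that the reads are clean and unmixed, and catalogue it at the taxonomic level the sequence supports.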